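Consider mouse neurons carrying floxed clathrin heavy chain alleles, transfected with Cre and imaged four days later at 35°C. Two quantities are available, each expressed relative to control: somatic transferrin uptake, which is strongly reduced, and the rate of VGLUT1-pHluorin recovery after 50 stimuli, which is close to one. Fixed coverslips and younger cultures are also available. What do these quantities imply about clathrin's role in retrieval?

Deletion leaves existing protein to decay, so each measurement samples a remaining fraction, c = (transfected staining − background)/(untransfected staining − background). Write uptake as T(c) and retrieval as R(c). Independence requires R(0) ≈ 1, which low T(c) cannot establish, because the curves differ. Near c = 1/4, T is low while R is almost normal. Near 1/8, R collapses, even at physiological temperature. Therefore, measure c, T and R daily until c ≤ 0.1, and plot both curves. A flat R demonstrates tolerance only over the sampled range. Laboratories disagree, so verify these thresholds locally.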